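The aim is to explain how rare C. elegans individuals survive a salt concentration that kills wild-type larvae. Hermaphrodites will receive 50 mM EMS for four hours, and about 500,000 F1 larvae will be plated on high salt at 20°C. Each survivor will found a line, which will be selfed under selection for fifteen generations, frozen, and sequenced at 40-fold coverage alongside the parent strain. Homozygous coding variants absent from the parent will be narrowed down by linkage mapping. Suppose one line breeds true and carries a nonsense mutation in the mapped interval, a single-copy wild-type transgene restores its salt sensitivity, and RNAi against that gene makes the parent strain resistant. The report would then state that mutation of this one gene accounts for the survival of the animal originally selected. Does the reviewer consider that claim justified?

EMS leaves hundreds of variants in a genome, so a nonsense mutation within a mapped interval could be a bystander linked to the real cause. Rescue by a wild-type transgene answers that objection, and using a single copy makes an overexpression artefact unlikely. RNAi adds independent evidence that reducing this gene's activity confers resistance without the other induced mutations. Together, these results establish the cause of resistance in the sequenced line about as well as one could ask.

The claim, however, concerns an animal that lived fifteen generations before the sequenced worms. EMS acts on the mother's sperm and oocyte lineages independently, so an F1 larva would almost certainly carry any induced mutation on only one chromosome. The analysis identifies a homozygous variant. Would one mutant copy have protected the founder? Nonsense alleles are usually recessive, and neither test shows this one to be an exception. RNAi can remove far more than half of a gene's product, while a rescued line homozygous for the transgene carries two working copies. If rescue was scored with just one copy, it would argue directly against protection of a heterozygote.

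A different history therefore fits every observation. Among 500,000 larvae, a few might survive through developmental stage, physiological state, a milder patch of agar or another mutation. Would this design find that other mutation? It need not have acted alone, since halving the dose of two components of one pathway can have an effect that halving either does not. The founder might have needed both alleles, while descendants homozygous for the nonsense allele needed no help. Salt would then cease to maintain the partner. If that partner were unlinked and lethal or sterile when homozygous, its carriers would roughly halve with each later generation of selfing, leaving almost none by the fifteenth. It could never pass a filter for homozygous variants, and mapping, rescue and RNAi would all look exactly as described. This is an open risk of unknown frequency, but it is enough to make the claim about the founder unjustified.

The authors should freeze the earliest progeny of each survivor and sequence that stock, retaining heterozygous variants even when they are absent later. They should then compare rebuilt single and double heterozygotes with wild type under the original screen, scoring many larvae. If the nonsense heterozygote alone reproduces survival, no partner is needed. Until then, the gene explains resistance only in the established line.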